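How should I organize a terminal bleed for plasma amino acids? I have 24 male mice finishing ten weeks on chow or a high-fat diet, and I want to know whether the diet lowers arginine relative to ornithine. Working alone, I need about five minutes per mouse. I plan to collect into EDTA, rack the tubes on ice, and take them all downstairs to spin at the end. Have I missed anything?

Bring the centrifuge upstairs, because your first tube would wait two hours. That long on ice can leave arginine below 20 µM and ornithine above 150 µM, where you would expect roughly 100 and 65 µM in fasted, chow-fed males. A diet effect of a fifth or so would be swamped. The likely cause is arginase converting arginine to ornithine in the tube, and ice, EDTA, and a clean draw do not guarantee protection.

Spin each tube as soon as it is drawn, staggering the mice or borrowing a helper. Remove the plasma, quick-freeze it, and store it at −80°C, noting the time from draw to freezing. Plasma contains arginase too, so ask the analyst to deproteinize promptly on thawing.

Look at each mouse before averaging. Very low arginine with high ornithine and a roughly normal sum suggests conversion.

The evidence is preliminary, and how often this happens is unknown. If you cannot avoid waiting, first split blood from several mice per diet and compare immediate spinning with your longest hold. Accept the wait only if its effect is small beside the difference you seek.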